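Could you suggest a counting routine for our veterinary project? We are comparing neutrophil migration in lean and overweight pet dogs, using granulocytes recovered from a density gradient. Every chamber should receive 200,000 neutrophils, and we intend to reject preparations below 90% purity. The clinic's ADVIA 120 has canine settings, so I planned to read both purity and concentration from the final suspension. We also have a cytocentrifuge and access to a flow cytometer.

Take the total concentration from the ADVIA, but establish purity separately. Its differential depends on myeloperoxidase staining, and neutrophils release that enzyme during even mild isolation. Some then fall in the monocyte gate. You could reject good preparations and overload chambers, because an underestimated neutrophil concentration makes you pipette too much. Canine settings do not restore lost enzyme. The evidence for this shift is limited, and its size in dogs needs checking in your own samples.

1. Analyse each dog's fresh blood before adding anything. Save the plots and keep the results as that animal's values. They cannot describe the gradient fraction, which is deliberately enriched.
2. Separate the cells gently, with the same timing and as few spins as possible in both groups.
3. Read the suspension's total leukocyte concentration from the baso channel, which relies on nuclear features. Set aside the automated differential even when no flag appears.
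4. Stain a cytospin and classify about 400 cells, or use flow cytometry with lineage markers validated for dogs. Apply your 90% threshold to this result. Flow is preferable for borderline preparations or precise monocyte estimates, since a 400-cell count measures a 6% fraction only to about ±2.3 percentage points.
5. Calculate the loading volume as neutrophils wanted divided by the product of total concentration and neutrophil fraction. For instance, 2 million leukocytes per mL at 95% neutrophils would require about 105 µL per chamber.
6. Multiply the total cells loaded by each fraction to document the chamber's contents, and note which method supplied the fractions.
7. For the first few dogs, put the blood and suspension plots side by side. A neutrophil cloud displaced leftwards in the peroxidase plot, with an unchanged baso position, points to degranulation. Also check that the baso polymorphonuclear fraction is close to neutrophils plus eosinophils on your slide.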